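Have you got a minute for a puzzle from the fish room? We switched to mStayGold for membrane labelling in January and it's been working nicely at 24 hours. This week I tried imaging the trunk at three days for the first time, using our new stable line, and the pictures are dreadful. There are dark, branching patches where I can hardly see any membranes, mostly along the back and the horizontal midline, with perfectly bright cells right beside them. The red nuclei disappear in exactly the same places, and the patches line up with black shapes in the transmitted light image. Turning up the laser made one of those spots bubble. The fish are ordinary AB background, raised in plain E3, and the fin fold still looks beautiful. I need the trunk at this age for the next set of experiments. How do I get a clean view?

Those patches are melanophores, the black pigment cells that have barely appeared at 24 hours. Melanin absorbs light in both channels and heats up, hence the bubble, so turn the laser back down and remove the pigment instead.

- For your next clutch, use 0.003% PTU (200 µM) in E3 from about 22 to 24 hours, changing it daily and keeping it in during imaging. It only prevents new melanin, so it won't clear your current larvae. It is toxic to handle and can affect hatching, thyroid function and autophagy, so dechorionate and check your readout against untreated siblings.
- If PTU could confound your experiment, inject Cas9 with guides against slc45a2 or tyr at the one-cell stage and pick the palest larvae.
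- For the long term, cross your line into nacre, which lacks body melanophores, or casper, which also lacks reflective iridophores. Both are recessive, so allow two generations.

I'd start with PTU and set up the cross now. Mount the larvae on their sides in 0.8 to 1% low-melt agarose with 0.016% tricaine, close to the coverslip. Any shiny flecks that remain are iridophores, which PTU doesn't remove.

You can still get something from this week's fish by imaging between the stripes, choosing your field in transmitted light first.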